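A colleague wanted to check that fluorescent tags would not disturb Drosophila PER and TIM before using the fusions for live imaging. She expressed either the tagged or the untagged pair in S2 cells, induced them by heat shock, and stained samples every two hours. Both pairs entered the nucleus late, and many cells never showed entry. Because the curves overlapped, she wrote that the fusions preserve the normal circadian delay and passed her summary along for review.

Overlapping, sluggish curves can arise when both pairs are waiting for the same scarce carrier. Importin α1 binds TIM and brings PER in with it, and some S2 sublines seem to make too little. A tag that hinders entry could go unnoticed behind that bottleneck.

The evidence for such shortages is largely indirect, so she should check her own cells. She should blot for importin α1 and test the untagged pair with constitutively expressed, full-length importin α1 or empty vector. If entry becomes earlier or more complete, she should repeat the tag comparison at one fixed importin dose, retaining unsupplemented wells in case excess hides a mild defect. Samples at zero, one and three hours should join her existing series. She should blind-score at least 100 cells per condition, separate nuclear from uniform staining, and compare onset and plateau.

The words "normal circadian delay" should come out. A timing step may exist, but importin supply does not appear to limit period in flies, and that claim needs evidence from pacemaker neurons.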